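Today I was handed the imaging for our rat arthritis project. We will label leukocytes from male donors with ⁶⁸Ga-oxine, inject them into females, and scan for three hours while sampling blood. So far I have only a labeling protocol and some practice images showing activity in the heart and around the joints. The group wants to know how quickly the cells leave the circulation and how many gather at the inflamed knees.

The scanner will see gallium whether or not it is still in a leukocyte. Any cells that die will spill metal, which can linger in blood and settle in bone, inflating both of my answers. Killed cells or free isotope would show me that this happens, but I would still have contaminated curves. I need the loose metal excreted as it appears.

The chelator must suit the metal. For ⁸⁹Zr I would choose intramuscular deferoxamine at 50 mg/kg, but for gallium deferiprone works better, at 26 mg/kg by gavage. Those are unoptimized mouse doses resting on little evidence, so I will pilot in rats and amend our animal approval. Above all, the first dose goes in 30 minutes before the cells. Dosing then runs three times daily until imaging ends, although my session will finish before another dose is due.

Could the drug empty healthy cells? Apparently it does not, but I will compare retention in deferiprone and buffer for 30 minutes and for the full three hours, using detergent lysis to show release.

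Some rats will get labeled cells without drug, so the difference estimates removable background. Their lung curves should match those of treated rats. Others will get free ⁶⁸Ga with or without drug, because I expect incomplete clearance.

Male donors let me use Y-chromosome qPCR on blood. I will calculate percent injected dose per gram as 100 × cells per gram ÷ cells injected, then divide the area under the radioactivity curve by the area under the qPCR curve. I want a value near one, since good correlation alone could hide a large overestimate. At necropsy I will promptly count marrow and bone separately, expecting real homing to persist.

Even then, I cannot call the remaining signal live cells, because engulfed debris counts too. I must also check kidney function and ask whether removing iron could change the inflammation.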